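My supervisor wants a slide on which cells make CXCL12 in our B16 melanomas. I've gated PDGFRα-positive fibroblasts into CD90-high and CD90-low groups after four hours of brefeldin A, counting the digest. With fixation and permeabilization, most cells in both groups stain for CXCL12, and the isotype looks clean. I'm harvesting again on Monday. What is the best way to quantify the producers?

Most people would gate above the isotype and report that percentage as producers, but this also counts cells carrying CXCL12 made elsewhere. Opening the membrane does not hide what is attached to its outside, and brefeldin A only stops new protein from leaving. Borrowed chemokine can make up most of one group's brightness while being perfectly specific staining.

On Monday, prepare two tubes per tumor. Add anti-CXCL12 to one while the cells are alive and chilled, washing before you fix and permeabilize. Add it to the other after permeabilizing. Hold antibody dose and voltages constant, and subtract each tube's own control from its medians. Plot the second tube minus the first for each CD90 group, with the surface values alongside.

Treat that difference as a rough guide to internal protein, since fixation affects staining and the correction has not been validated. Sort both groups for Cxcl12 qPCR to help distinguish synthesis from uptake, and put "producer" on the slide only where RNA supports the protein. Look at melanoma cells and endothelium before claiming the dominant source.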